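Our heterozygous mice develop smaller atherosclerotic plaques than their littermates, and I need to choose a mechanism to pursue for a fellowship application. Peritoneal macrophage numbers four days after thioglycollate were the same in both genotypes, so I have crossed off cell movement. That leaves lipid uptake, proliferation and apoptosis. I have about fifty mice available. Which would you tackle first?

Put movement back at the top. Sluggish macrophages may both enter and leave slowly, so your totals could conceal a substantial defect.

On day 4 after thioglycollate, randomize each genotype to intraperitoneal LPS (1.25 µg) or PBS, and count lavaged macrophages four hours later. Provided wild-type numbers clearly drop, test the genotype-by-treatment interaction on log counts. A smaller proportional drop in heterozygotes suggests impaired exit. Whatever you find, also run transwells with and without MCP-1 on cells that never saw LPS. Cross off movement only if both assays show equivalence within margins chosen beforehand.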